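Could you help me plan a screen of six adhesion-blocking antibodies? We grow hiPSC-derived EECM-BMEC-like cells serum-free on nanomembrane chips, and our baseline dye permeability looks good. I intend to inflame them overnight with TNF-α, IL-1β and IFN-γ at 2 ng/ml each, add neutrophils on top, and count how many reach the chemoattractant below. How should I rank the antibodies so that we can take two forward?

Lower the dose before ranking anything. These monolayers can lose cells at just 50 to 100 pg/ml per cytokine, so your neutrophils could cross bare membrane and make good blockers look useless. Pilot 0, 1, 10, 25, 50 and 100 pg/ml each, applied apically overnight. Inspect every live membrane completely by phase contrast, then check permeability, ICAM-1 and nuclear counts. Expect activation near 10 pg/ml and mostly disrupted barriers near 25, although these guides come from one cell line. Then rank the antibodies against isotype controls at a dose that activates while preserving coverage.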